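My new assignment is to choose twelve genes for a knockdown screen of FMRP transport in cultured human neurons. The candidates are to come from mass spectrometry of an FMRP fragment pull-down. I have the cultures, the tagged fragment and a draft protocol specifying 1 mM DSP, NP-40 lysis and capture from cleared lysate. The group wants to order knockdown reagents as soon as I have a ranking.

My shortlist can only reflect what survives the spin. At 1 mM, most bait may pellet, leaving me ranking an unrepresentative remainder. I will start 100-fold lower, at 10 µM for 30 minutes at room temperature, and span 0.5–100 µM plus zero, since several halvings would miss the 1–10 µM window. Using reducing blots, I will take the highest dose before bait or a known partner shifts from supernatant to pellet. That window is poorly characterized in neurons, so I will confirm solubility and partner recovery before ranking anything.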